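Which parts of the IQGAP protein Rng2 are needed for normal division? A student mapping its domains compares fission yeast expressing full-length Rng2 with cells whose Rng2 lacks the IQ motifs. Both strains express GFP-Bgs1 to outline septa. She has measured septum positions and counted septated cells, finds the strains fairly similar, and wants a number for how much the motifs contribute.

The detail that matters is GFP-Bgs1. It partially suppresses sliding and septation defects in pxl1Δ, making Pxl1 look less important, and reportedly helps this kind of rng2 mutant too.

Consider how each defect frequency arises. Let b be the baseline, m the mutation's effect, t the tag's effect in controls, and s its additional effect in mutants.

- The untagged control gives A = b.
- The untagged mutant gives B = b + m.
- The tagged control gives C = b + t.
- The tagged mutant gives D = b + m + t + s.

Her comparison yields D − C = m + s. Sharing the tag removes t but leaves s, so a large defect with partial rescue resembles a small defect.

She therefore needs all four strains, scored alike with Calcofluor White. Then m = B − A, and s = (D − C) − (B − A), each with a confidence interval across replicates. Negative s indicates suppression, and positive s indicates aggravation.

The rng2 evidence is thin, so she should measure s before calling the motifs unimportant.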